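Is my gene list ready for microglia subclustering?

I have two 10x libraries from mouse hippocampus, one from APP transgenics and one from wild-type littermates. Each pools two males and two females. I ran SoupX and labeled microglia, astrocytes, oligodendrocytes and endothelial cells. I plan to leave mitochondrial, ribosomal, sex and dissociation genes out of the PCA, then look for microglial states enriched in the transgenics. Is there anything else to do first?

Yes, add Cmss1 and Cdk8, together with Gm42418 and Malat1. The first two look like ordinary protein-coding genes, but they can run high throughout one library, even after ambient correction. In your design, that could produce a convincing "transgenic" subcluster. Misassigned ribosomal RNA reads are a possible, unproven explanation.

1. Check those symbols against your annotation and put them in `exclude` with your existing list. Consider adding the overexpressed gene and any pseudogenes, which can split cells by genotype alone.

2. Search for other offenders while you still have the full object. This is the step I would least want you to skip. Compare the two libraries separately in each of your four cell types, and flag genes moving the same way in all four, starting at an absolute log2 fold change above 1. Within microglia alone, these would pass for disease genes.

3. Read the results. A handful of unrelated genes suggests an artifact, so save those as `flagged`. A coherent program, such as an interferon response, may be real and should stay.

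4. On the microglial subset, run this before scaling and PCA. It leaves the counts intact.

```r
drop <- c(exclude, flagged)
mg <- FindVariableFeatures(mg, nfeatures = 3000)
VariableFeatures(mg) <- head(setdiff(VariableFeatures(mg), drop), 2000)
```

5. Cluster with and without the exclusions, and compare loadings, markers and each cluster's library makeup. A real state should survive with sensible markers. Distrust the same genes in differential expression tables.

6. Assign sex from Xist and Y-linked counts, and confirm that each genotype-specific cluster includes both. A cluster from one sex in one library, with stress genes such as Cdkn1a and Fkbp5 recurring in another cell type, may reflect one mouse. Consider removing it, and report any removal.

The case for the named genes is observational, and your data may be unaffected, which steps 2 and 5 will help show. You would still need replicate libraries to firmly distinguish genotype from batch.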